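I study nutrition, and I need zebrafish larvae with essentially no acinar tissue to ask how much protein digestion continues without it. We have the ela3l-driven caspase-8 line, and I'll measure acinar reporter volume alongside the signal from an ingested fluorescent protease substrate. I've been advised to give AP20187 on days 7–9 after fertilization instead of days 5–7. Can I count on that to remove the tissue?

Yes. In that line, treatment on days 7–9 removes virtually all acinar tissue, whereas days 5–7 leave about a twentieth, which would muddy your digestion question. Using the larvae for nutrition work doesn't change the ablation. Clearance carries on after the drug is removed, and very few proliferating acinar cells appear until roughly six days after washout, so you have a usable gap. Apply 5 µM AP20187 on day 7 and wash it out on day 9. Then measure volume and digestion on days 11–13, against vehicle-treated siblings of the same age.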